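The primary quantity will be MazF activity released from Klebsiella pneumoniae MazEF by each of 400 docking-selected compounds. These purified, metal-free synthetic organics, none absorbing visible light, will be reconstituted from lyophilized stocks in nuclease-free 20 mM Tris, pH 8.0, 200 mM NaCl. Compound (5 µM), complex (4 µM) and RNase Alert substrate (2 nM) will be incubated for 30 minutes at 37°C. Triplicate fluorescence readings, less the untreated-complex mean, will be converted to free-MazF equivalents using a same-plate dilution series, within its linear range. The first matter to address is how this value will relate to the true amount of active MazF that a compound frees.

Your reporter fluoresces whenever it is cut, so the first thing to consider is whether a compound preparation could cut it without MazF. That would take either contaminating RNase or a compound that cleaves an appreciable share of the RNA in 30 minutes at 5 µM. Purified synthetic organics in nuclease-free buffer are an unlikely source of RNase, and being metal-free removes the most plausible chemical catalysts. Cleavage by ordinary organic amines or imidazoles is far too slow at this concentration. Slow buffer hydrolysis and leakage from the complex also occur in the untreated wells, so your subtraction covers them.

Optical interference is similarly unlikely. Compounds that absorb no visible light should neither fluoresce under the reporter's blue excitation nor filter its green emission, and collisional quenching at 5 µM is negligible.

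Timing matters a little more, because the standards are active from the start, while a compound must first free the toxin. Release within a few minutes would cost little signal, whereas steady release across the whole incubation would read as about half the final amount. Nothing here points to such slow release, but it does mean the value is an average over the incubation. The low substrate concentration is no obstacle, since cleavage still scales with enzyme concentration within the linear range you have established.

I would therefore expect the value to track the active MazF freed above the untreated baseline approximately one to one, with no general inflation from the compounds. It is expressed in equivalents of your standard, so it is an absolute concentration to the extent that the standard is fully active. You can rank the 400 compounds on it as planned, treating values within the scatter of the untreated wells as no detectable release. A compound-plus-reporter well is an easy confirmation when you retest the hits.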